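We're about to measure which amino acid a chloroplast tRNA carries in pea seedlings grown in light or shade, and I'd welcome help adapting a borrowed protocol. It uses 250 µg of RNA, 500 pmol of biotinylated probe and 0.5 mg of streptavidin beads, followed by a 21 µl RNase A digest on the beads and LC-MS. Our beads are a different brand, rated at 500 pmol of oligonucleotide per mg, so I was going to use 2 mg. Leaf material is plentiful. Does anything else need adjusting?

I would reconsider the 2 mg before anything else. Your peak depends on releasing product as well as catching tRNA, and in 21 µl, twice the necessary beads can leave you with less than half the signal.

Work from this relation: milligrams of beads ≈ 1.25 × pmol of probe ÷ capacity in pmol/mg. Your brand would need 1.25 mg for 500 pmol, which is still a bulky pellet. Try reducing the probe to 200 pmol first, since 0.5 mg covers that. Don't pair 500 pmol with 0.5 mg, because about half the probe would have nowhere to bind.

These figures are provisional, as little is known about how brands differ. Divide one leaf extract among triplicates with 0.25, 0.5 and 1 mg, all at 200 pmol. Include the 500 pmol, 1.25 mg pairing to see whether cutting probe hurts. Compare analyte-to-standard ratios after scaling for each tube's supernatant volume, and settle on the fewest beads that give close to the top signal.

For larger peaks, put your plentiful leaves to use and load more RNA. Light and shade samples must get matching amounts of RNA and beads.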